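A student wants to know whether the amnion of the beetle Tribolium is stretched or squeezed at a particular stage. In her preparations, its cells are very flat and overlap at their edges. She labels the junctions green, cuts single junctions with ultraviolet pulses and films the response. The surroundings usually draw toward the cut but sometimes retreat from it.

**1. Most people would first count each retreat as a tensed junction. Why could that mislead?**

In a flat, overlapping sheet, a nucleus can extend beyond its own cell's outline and lie under the target. In the fly amnioserosa, hitting one is associated with outward movement in tissue that otherwise moves inward. Simple counting could therefore invent tension and understate compression.

**2. How should she choose and check her cuts?**

She should add a red histone marker and take a stack down through the nuclei immediately before firing. The target must clear every nucleus, including those of adjacent cells, by the reach of damage seen in pilot shots. Afterwards she should image the nuclei again, score hits without knowing the movement, and report those cuts separately.

**3. When could a retreat indicate tension?**

It could if retreats persist with nuclei intact. The association comes from one fly tissue and its mechanism is unknown, so she should check it in the beetle by cutting over and away from nuclei and tabulating direction against hits. Her original retreats remain unexplained.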